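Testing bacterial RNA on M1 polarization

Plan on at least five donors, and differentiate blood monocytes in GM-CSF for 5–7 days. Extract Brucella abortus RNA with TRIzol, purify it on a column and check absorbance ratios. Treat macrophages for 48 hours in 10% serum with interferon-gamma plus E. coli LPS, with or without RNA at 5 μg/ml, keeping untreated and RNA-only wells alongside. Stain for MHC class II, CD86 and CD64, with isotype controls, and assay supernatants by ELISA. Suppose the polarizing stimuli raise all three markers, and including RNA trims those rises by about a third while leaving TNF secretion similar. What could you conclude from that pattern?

Let's start with what the cytometer sees, which is antibody bound per cell. If the RNA had no effect on polarization, could dying cells give us lower staining? They could, but to remove a third of the rise, roughly a third of the analysed cells would have to sit at baseline, or the brightest cells would have to be selectively lost. That much death should show in scatter, cell recovery and the appearance of the wells. GM-CSF macrophages are robust, and 5 µg/ml of RNA without a transfection reagent has little access to the cytosolic sensors that could kill them. Similar TNF argues against early toxicity, although it says little about late death because much of it is secreted in the first hours. A viability dye and cell counts would cover that, but we have little reason to expect killing on this scale.

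Next, could something accompanying the RNA produce the signal? Absorbance ratios won't detect traces of LPS or lipoprotein. However, TRIzol followed by a column removes most protein and phenol, and Brucella LPS is a weak agonist being added on top of potent E. coli LPS. If it were blocking that stimulus, we would expect TNF to fall too. Lipoprotein can dampen interferon-gamma responses, but enough would have to survive both purifications to add to already strong TLR stimulation, so it is the less likely explanation. A thoroughly nuclease-digested preparation would help confirm the attribution, bearing in mind that partial RNA fragments can remain active.

We can therefore conclude that the Brucella RNA preparation partially dampens the induction of MHC class II, CD86 and CD64 during M1 polarization, while leaving accumulated TNF largely unchanged. The RNA-only wells tell us whether it also shifts their resting levels. This is selective interference with the M1 phenotype, and it does not by itself show a switch to M2, impaired antigen presentation or an effect unique to Brucella RNA.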